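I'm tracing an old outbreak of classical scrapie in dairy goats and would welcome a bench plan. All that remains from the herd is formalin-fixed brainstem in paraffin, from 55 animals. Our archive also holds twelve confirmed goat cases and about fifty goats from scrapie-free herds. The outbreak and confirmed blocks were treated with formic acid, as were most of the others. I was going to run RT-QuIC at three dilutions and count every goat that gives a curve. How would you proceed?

Counting every curve could inflate your outbreak. Fixed brain can amplify at 10⁻² and 10⁻³, probably because dewaxing removes inhibitors, but uninfected samples may also react there. This varies between laboratories, so find out with cleanly cut controls and then make all calls at one dilution.

1. Match the controls. Formic acid lowers seeding activity, so use treated negatives. Set aside some known positives and negatives for a final check, keeping dozens of negatives for setup.
2. Use two new blades for every block. Remove the exposed surface with one and cut the sample with the other. Take most care here, because prions transferred on the microtome are real seeds and can give repeatable false results.
3. Dewax everything identically and prepare 10% homogenates, which count as 10⁻¹ tissue.
4. Titrate positives, including weak ones, and negatives from 10⁻² to 10⁻⁸ in PBS with 0.1% SDS and N-2 supplement. Add 2 µL to 98 µL of reaction mix in each of four wells.
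5. Recut any reacting negative as in step 2 and retest it. Diluting to hide contamination would needlessly cost you weak cases.
6. Select the dilution that best divides infected from uninfected goats. Consider 10⁻⁴ first, a 1:1,000 dilution of the homogenate. Its support is narrow and comes from human cortex, so your own titration decides. Early infections may need more tissue.
7. With reader settings fixed, average each goat's four maximum readings. The threshold is the mean of the negative goats' averages plus five standard deviations.
8. Score a goat positive if it passes that threshold with at least two wells rising.
9. When only one well rises, run another four and weigh all eight together. Chance reactions may fade, but carry-over can survive rehomogenizing, so cleanly recut suspects as well.
10. Confirm the settings on the reserved blocks, then test the herd. Use immunohistochemistry for goats that react only when loaded more heavily than your chosen dilution.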